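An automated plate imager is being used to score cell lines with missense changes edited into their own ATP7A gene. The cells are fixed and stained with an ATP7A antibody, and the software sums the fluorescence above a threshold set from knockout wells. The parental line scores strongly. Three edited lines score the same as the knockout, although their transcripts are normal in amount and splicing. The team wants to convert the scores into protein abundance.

Start from what a pixel records. Let a cell contain N molecules of ATP7A, with a fraction f lying in a compartment of projected area A. If each molecule contributes brightness k above background B, then approximately:

pixel intensity = B + kfN/A.

The software counts that pixel only when kfN/A exceeds the threshold margin T. Detection therefore requires fN/A > T/k.

Endogenous ATP7A meets this condition mainly because the trans-Golgi network is small. Spread the same molecules over ten times the area, and the specific signal per pixel falls tenfold. Every pixel may then miss the threshold, giving a knockout score with N unchanged. Thus the score cannot be converted into abundance.

Lysis removes A from the measurement. Run a Western blot of the three lines with parental and knockout cells, and calculate within the linear range:

relative abundance = (variant band/loading control) ÷ (parental band/loading control).

A value near one indicates failed Golgi concentration, the first suspicion when RNA is normal. A low value suggests instability. More sensitive imaging may reveal dispersed protein, which you can check using copper-loaded parental cells.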